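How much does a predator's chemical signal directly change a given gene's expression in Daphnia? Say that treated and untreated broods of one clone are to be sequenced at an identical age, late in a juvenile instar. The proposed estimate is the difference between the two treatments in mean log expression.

That quick estimate would credit the signal with any background difference between the two sets of broods. In Daphnia pulex R9, late first-instar broods of one age occupy two expression groups, separated by more than the cue's effect. Suppose this clone does too.

Write log expression as y = a + bT + cG, where T indicates treatment and G indicates group. If fractions p₁ of treated broods and p₀ of controls have G = 1, the expected difference is

b + c(p₁ − p₀).

When c is large, modest imbalance can rival b. Holding G constant removes the second term.

To see G, sequence broods separately and color a principal component plot of the 500 most variable genes by treatment and the premolt markers kkv and nvd1. Uniform markers leave the usual analysis in place. Complete marker separation by treatment makes b and c inseparable, so try timing spare broods' molts first.

Given marker-linked groups and overlapping treatments, try testing `~ score + treatment` against `~ score` by likelihood ratio within one group. The score is the first principal component of the markers' variance-stabilized counts. The algebra doesn't prove a practical gain, since the signal could itself change G. Report the uncorrected estimate as well.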